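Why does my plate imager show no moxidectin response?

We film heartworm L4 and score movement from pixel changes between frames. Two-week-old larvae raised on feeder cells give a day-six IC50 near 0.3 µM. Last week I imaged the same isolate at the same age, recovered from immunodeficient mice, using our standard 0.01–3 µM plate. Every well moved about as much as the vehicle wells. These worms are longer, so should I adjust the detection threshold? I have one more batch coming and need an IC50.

Best answer: Flat data like these arise when every dose lies below the responsive range. Larvae grown in a host can need a hundred times more moxidectin, or beyond, to stop moving. Cultured larvae stay active but are stunted, often moult incompletely and have deteriorating cuticles and guts. That frailty probably explains their sensitivity, although the link is unproven. If your videos show worms really moving, leave the threshold alone and change the doses.

1. Extend the series to 300–1,000 times your cultured IC50, as far as solubility permits. This matters most, because you should expect a midpoint in the tens of micromolar.
2. Put most larvae at the high end. Use vehicle plus 0.3, 3, 10, 30, 60 and 100 µM, adding 200–300 µM only if it dissolves.
3. Before the worms arrive, inspect the top doses in complete medium for precipitate. Moxidectin dissolves poorly, so report nominal concentrations. Match the vehicle to the highest solvent level.
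4. Film cultured larvae alongside, on their usual range, to show that the drug works. Compare length and moulting between the groups.
5. On day six, express movement as percentage inhibition relative to each group's own vehicle wells. At concentration C, fit inhibition = bottom + (top − bottom) × C/(IC50 + C).
6. Check that responses fall on both sides of 50%. If none reaches it, report the IC50 as above the highest usable dose. Without an upper plateau, call it approximate.

The evidence for the size of this shift is thin, and pixel scores may differ from visual scores, so let your paired plates establish it. A high value does not by itself mean resistance or that the drug will fail in animals.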